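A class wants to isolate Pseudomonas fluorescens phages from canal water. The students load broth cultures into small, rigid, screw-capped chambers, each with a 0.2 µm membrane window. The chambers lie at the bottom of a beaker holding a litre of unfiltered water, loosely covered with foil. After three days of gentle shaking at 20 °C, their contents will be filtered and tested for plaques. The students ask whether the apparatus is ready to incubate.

The apparatus can be used as it stands. Covers become critical when a membrane-bottom plate rests on the surface of a sample. Its wells, if vented, can lose liquid by evaporation or drainage and yield fewer phages, so they need adhesive PCR film. These chambers, however, are closed and wholly submerged. Their contents have no surface exposed to room air and do not stand above the surrounding water. Slight evaporation from the beaker will not uncover them. The class should keep the foil, incubate as planned, and assay the filtrates on host lawns.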